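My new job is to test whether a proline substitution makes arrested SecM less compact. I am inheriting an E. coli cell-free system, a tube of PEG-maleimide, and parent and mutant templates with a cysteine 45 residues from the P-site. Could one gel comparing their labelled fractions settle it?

Ordinarily I would call the less labelled chain more compact, but that can be backwards at 45. Exposed SecM cysteines reach a construct-specific plateau, and an extended chain's can be roughly half a compact chain's. I need to see where each loses its own signal. That is the advised route, even without a formal test against one-position measurements. I will place single cysteines every five residues from 45 down to 20, and locate each chain's sharp, sustained fall from its plateau. I will call the mutant less compact only if it falls closer to the P-site.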